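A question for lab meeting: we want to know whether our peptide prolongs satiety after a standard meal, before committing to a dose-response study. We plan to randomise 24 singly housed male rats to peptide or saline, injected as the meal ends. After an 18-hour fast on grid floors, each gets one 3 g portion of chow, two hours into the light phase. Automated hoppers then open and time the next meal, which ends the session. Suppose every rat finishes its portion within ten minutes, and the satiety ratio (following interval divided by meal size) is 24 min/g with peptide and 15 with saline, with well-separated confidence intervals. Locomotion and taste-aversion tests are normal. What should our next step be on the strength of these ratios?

Since every rat ate the same 3 g, your ratios convert directly into waiting times of 72 minutes with peptide and 45 with saline. A satiety ratio can mislead when a treatment shrinks the meal, because the number rises even if the interval stays put. Here the portion was fixed and finished before the injection, so the 27-minute difference really belongs to the interval.

The small portion after a long fast deserves some thought. With much less food or much more deprivation, both groups might rush to the hopper and hide any effect. With a very large meal, both might settle down for hours. Your controls waited 45 minutes and the treated rats waited appreciably longer, so the assay appears to have room to move in both directions. The interval need not scale in proportion to meal size, but that only matters if you extrapolate to other portions.

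Testing in the light phase could lengthen the waits, since rats tend to sleep then, but both randomised groups share that timing. Sedation or malaise could also delay eating, and your normal locomotion and taste-aversion results weigh against both. Grid floors limit access to bedding and faeces, while single housing removes competition at the hopper. Because the session ends at the next meal, you cannot say whether the rats compensate later, but that is beyond the question you asked.

What one dose cannot tell you is whether you are on the rising part of the response or already at its plateau. A higher dose might add nothing, or might delay feeding by making the animals unwell.

I would go ahead with the dose-response study, keeping this protocol and using saline plus roughly threefold dose steps below and above the present one. Make the interval in minutes your primary outcome, and repeat the taste-aversion test at the highest dose. I am fairly confident that your result reflects prolonged satiety under these conditions, and I see nothing that warrants another preliminary experiment.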